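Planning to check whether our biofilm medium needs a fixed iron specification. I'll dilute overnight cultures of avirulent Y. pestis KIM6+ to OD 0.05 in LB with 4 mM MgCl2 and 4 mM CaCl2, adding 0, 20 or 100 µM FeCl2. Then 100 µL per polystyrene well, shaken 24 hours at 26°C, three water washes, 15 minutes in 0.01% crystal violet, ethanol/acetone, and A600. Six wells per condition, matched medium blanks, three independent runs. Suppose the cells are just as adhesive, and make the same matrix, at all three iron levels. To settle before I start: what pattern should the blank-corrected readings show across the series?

Crystal violet reports how much material stays on the well, so with adhesion and matrix unchanged, iron could only shift the reading through cell numbers or by adding stainable material itself.

Could the unsupplemented wells simply grow less? That would require iron limitation, but LB already supplies roughly 10 µM iron, there is no chelator, and KIM6+ has its iron uptake systems. At the other end, 100 µM is unlikely to inhibit growth in rich broth. Yields should be similar throughout.

Some Fe(II) will oxidize during shaking and may precipitate, but the top dose is only 10 nmol per well, roughly a microgram as hydroxide. The washes remove loose material, and the matched blanks account for background from the medium. Calcium and magnesium are the same in every well, and 26°C supports biofilm formation in all three conditions.

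I expect a flat series: clear staining above blank, with about the same corrected A600 at 0, 20 and 100 µM FeCl2, within ordinary well-to-well and run-to-run scatter.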